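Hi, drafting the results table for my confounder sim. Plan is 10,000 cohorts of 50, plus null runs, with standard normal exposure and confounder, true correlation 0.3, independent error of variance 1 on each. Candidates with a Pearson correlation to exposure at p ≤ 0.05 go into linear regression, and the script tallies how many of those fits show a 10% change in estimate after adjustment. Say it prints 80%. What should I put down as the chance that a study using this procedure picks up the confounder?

Your procedure has two gates, and the script's 80% counts only cohorts that passed the first. Adding error of variance 1 halves each variable's reliability, so the observed correlation falls from 0.3 to 0.15. With 50 people, you need a sample correlation of about 0.28 in magnitude to reach p ≤ 0.05, which will happen roughly 18% of the time. Most studies therefore discard the real confounder before fitting the regression.

The chance of picking it up is roughly 0.18 × 0.80, so put down about 14%. For the exact table entry, divide the number passing both steps by all 10,000 cohorts, and label the 80% as conditional on passing the screen.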